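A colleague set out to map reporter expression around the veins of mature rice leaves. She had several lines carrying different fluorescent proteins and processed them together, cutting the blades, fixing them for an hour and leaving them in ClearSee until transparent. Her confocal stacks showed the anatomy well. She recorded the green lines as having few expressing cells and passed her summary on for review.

The low counts cannot yet be attributed to expression. An underfixed blade can become beautifully transparent while losing its fluorescence, and the fixation required differs between proteins, even those of similar colour.

She should sort the lines by exact reporter and repeat the work. Those carrying mTurquoise2, mKOκ or tdTomato can be fixed for 1.5 hours. Any with mClover3 need two or three razor scrapes of the wet adaxial face, followed by three hours of fixation. Any with mNeonGreen should be scraped and viewed alive in phosphate-buffered saline (PBS), because neither scraping nor an overnight fix protects it adequately for clearing.

For fixation, she should hold 5 mm segments under vacuum at room temperature in freshly prepared 4% formaldehyde with 0.1% Silwet L-77. The vacuum should be broken and restored five times at the outset, then every quarter of an hour. Two one-minute PBS washes precede ClearSee.

How much signal is lost remains unknown. Before recounting, she should compare live, freshly fixed and cleared pieces of one positive leaf at equal depth and settings. Shallow cells that dim after processing point to the preparation.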